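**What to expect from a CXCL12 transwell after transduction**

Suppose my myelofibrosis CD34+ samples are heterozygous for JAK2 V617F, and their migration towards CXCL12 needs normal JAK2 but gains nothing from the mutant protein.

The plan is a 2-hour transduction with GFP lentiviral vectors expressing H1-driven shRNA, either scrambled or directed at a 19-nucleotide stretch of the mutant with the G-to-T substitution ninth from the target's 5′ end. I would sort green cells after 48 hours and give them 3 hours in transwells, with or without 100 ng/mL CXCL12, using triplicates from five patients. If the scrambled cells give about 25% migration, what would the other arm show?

Let's start with what the hairpin could do besides removing the mutant transcript. These cells also make wild-type JAK2 mRNA, which differs by one base, and migration needs its product. If we silenced that substantially, migration would fall even though the mutant contributes nothing.

So we draw the duplex. The guide runs antiparallel to the 19-nucleotide target, which puts target position nine opposite guide position eleven. Argonaute cuts between the bases paired to guide positions ten and eleven, so our mismatch sits right at the cleavage site. The guide carries an A to pair with the mutant U, and on the wild-type message that A faces a G. A bulky purine-purine mismatch there is about as good as single-base discrimination gets. Hairpin processing can shift the register by a base or two, but the mismatch stays central. Some weak repression may remain, yet we would need enough to make JAK2 protein limiting within 48 hours, which is unlikely with this design.

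Next we go through the handling. Viral exposure, any transduction enhancer, culture cytokines and sorting can all alter surface CXCR4 or motility, while GFP and H1-driven expression add some burden. Both arms receive all of these, though, and 25% migration in the scrambled cells tells us that the response survives them. Could losing the mutant leave one arm less fit to withstand that handling? Perhaps over longer culture, but these cells retain normal JAK2 for cytokine signalling, and we load equal numbers of live sorted cells for only three hours.

We should therefore expect about 25% migration in the mutant-directed arm too, with similar low background without CXCL12 and no consistent paired difference across the five patients. Allele-specific RT-qPCR on the sorted cells would make that null result informative, by showing that the mutant transcript fell while the wild-type transcript was spared.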